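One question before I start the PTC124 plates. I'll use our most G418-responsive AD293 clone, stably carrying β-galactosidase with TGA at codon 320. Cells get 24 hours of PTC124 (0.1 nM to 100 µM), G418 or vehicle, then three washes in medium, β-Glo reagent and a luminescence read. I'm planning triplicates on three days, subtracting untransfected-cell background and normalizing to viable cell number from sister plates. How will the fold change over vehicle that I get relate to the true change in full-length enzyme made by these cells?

A wrong answer with clean controls would most plausibly arise in the detection step. β-Glo is a coupled assay in which β-galactosidase releases luciferin and a firefly-type luciferase turns it into light. PTC124 can inhibit firefly luciferase, so carryover could hide real readthrough while G418, background and viability all looked normal. The familiar false positive, in which PTC124 stabilises luciferase inside cells, cannot occur because these cells make none.

The question is therefore how much drug reaches the reagent. If each wash leaves roughly 5% behind, three washes reduce 100 µM to about 10 nM, before further dilution by reagent. Cells and plastic may retain somewhat more, but PTC124 is a small, reversibly binding acid that should largely wash out, especially into medium containing serum. The detection reagent also uses an engineered luciferase formulated to tolerate interference. Appreciable suppression is unlikely over most of the range, and any remainder would be confined to the highest doses.

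A second possibility is that activity misrepresents full-length protein. The fragment ending at codon 319 lacks essential catalytic residues, so it contributes nothing. Readthrough of TGA can insert tryptophan, arginine or cysteine, and the products might differ in activity. To distort the fold change materially, however, the drug would have to shift that mixture substantially at a position sensitive to substitution, and nothing here suggests that.

The background-subtracted, viability-normalised fold change should therefore track the true change in active full-length enzyme per cell reasonably closely, provided the vehicle signal is clearly above background and readings are in the linear range. The plates can proceed as planned. A flat PTC124 curve alongside a good G418 response should be read as little or no induced readthrough of this reporter. If only the top doses dip, spiking purified β-galactosidase into treated, washed untransfected wells would check for carryover.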